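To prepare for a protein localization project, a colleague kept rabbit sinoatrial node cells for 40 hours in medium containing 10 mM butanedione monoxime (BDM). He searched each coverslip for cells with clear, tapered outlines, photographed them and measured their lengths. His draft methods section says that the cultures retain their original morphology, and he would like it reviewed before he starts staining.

The photographs cannot support that sentence, because he chose the cells for their shape. Adult mouse node cells in BDM shorten and round up by 40 hours much as unsupplemented cells do, yet a few still look newly isolated. His search would conceal the same problem in rabbit cultures.

He should divide each isolation among BDM, no supplement, blebbistatin and (S)-nitro-blebbistatin, then photograph random, wide fields at 0 and 40 hours. The key number is 100 × elongated cells / all cells, with rounded cells counted. He also needs cells per field to reveal detachment, and midline lengths with a statement of which cells were included. About three pilot isolations will guide his sample size.

In mouse cells, 20 µM (S)-nitro-blebbistatin keeps both length and spindle fraction, whereas about 6.5 µM blebbistatin keeps length but loses some spindles. Doses may not transfer, and 25 µM ordinary blebbistatin is a reasonable starting point for rabbit. Findings are also mixed across laboratories, so his own counts should decide what the draft says.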